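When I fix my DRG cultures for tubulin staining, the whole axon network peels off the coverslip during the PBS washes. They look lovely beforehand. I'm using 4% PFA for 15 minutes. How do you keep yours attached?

The main trick is never to drain the coverslip. DRG axons form one loosely attached sheet, and a passing meniscus can lift the whole thing.

1. Skip the rinse before fixation. Gently add an equal volume of 37°C 8% PFA with 8% sucrose in PBS straight to the medium, and leave for 15 to 20 minutes. Warm fixative also preserves microtubules.
2. Wash by exchanging half to two-thirds of the liquid five or six times. Pipette slowly against the wall, with no vacuum or rocker.
3. Combine blocking and permeabilization, using 0.1% Triton and 5% serum for 30 to 60 minutes, to save exchanges.
4. Stain in the original well, then lift the coverslip once and lower it onto mountant without sliding it.

If the network still peels, improve the coating. Use acid-washed glass with 0.1 mg/mL poly-D-lysine overnight, rinse well with water, then add 10 µg/mL laminin for two hours at 37°C and don't let it dry. Thick axon bundles, or a network that sways when you move the dish, indicate poor attachment before fixation.

Plating more sparsely and fixing a few days earlier also help. For cultures that must be old or dense, try a thin Matrigel coat in glass-bottom dishes, which lets you image without handling a coverslip.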